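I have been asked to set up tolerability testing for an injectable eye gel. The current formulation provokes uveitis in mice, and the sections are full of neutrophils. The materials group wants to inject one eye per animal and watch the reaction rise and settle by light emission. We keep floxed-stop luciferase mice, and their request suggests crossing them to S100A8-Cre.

My worry is that an irritating gel could look harmless. Live S100A8 reporters can miss even a heavily neutrophilic eye, so I'll start with LysM-Cre and accept a general myeloid readout. What I need is an eye that stands out from the bright, shifting glow of the intact head. At each session I'll subtract the untreated eye's flux from the injected eye's and divide by flux from the crown fur. This driver preference rests on little evidence, from a different trigger, so I'll pilot the known irritant against baseline, sham injections and flow cytometry.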